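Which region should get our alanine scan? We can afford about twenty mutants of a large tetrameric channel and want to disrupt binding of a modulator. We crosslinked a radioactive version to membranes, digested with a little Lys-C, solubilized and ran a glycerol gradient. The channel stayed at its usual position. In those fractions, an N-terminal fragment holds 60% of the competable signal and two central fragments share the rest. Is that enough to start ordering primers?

Most people would scan the 60% fragment, but that number only ranks pieces that stayed with the channel. A nicked complex can release a strongly labeled domain in detergent. Sedimentation varies roughly as mass to the two-thirds power at constant shape and density, so losing a tenth slows it only about 7%. Your best target could be near the top of the tube. Evidence for this is limited to very little published work, so check before committing your mutants.

1. Prepare matched gradients of uncut material and of digests labeled with and without excess modulator.
2. Run all fractions and the pellet on gels, recording stain and radioactivity. This matters most, because marker antibodies can miss detached pieces.
3. Identify competable bands at every depth by mass spectrometry or N-terminal sequencing. An upper band may be yours even when it travels with other labeled proteins.
4. Measure each fragment where it sediments. Its specific labeling per unit mass is label/stain without competitor minus label/stain with competitor.
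5. For shares, instead total each fragment's competable signal over the gradient, dividing each measurement by the proportion loaded. If released regions hold a fraction f of the channel's label, multiply peak-only shares by (1 − f). Were f one half, your 60% would become 30%.
6. Compare the total with label in the uncut channel. Also label and digest purified channel and load it directly. Extra labeled bands relative to the peak suggest shedding, although purification can affect labeling and cutting.
7. Align labeled and unlabeled fragments, grouping precursors with products. Unlabeled overlaps narrow the search, but allow margins around ends estimated from mobility.

Then choose residues from the complete map. If two distant regions are labeled, consider splitting the mutants between them, since both may line one pocket and stronger crosslinking need not mean tighter binding.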